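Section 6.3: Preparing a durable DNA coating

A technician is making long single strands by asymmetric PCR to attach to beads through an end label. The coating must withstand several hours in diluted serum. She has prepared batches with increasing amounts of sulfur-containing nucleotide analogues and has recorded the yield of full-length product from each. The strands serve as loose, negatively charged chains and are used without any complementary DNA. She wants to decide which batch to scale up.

Heavy phosphorothioate substitution backfires when a strand must fold into wireframe origami. Folding deteriorates before PCR fails, so such scaffolds survive serum best when made with about 15–20% α-thio-dNTPs.

These strands, however, pair with nothing and have no designed shape to lose, so that ceiling does not apply. The technician should take the highest substitution that still supplies enough full-length DNA, because more modified linkages generally slow nuclease attack. She can then confirm the choice by incubating that batch in serum beside an unmodified one and comparing how much DNA remains on the beads.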